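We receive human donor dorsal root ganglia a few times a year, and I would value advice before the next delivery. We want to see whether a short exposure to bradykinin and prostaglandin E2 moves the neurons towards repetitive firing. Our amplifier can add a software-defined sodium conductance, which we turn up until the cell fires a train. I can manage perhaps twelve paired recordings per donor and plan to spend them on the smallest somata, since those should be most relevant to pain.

I would spread the first recordings across sizes, expecting to concentrate on medium–large cells afterwards. On this readout, small neurons tend to be almost at their tipping point already. You could spend all your tissue on cells with little distance left to move and wrongly conclude that the mediators do nothing.

That pattern rests on little evidence and may differ in humans, so do not borrow a 30 µm cutoff. Plot baseline threshold and its fall against diameter, then fix your boundary for later donors. Look for transient spikers with a substantial baseline requirement that still convert under a stable clamp.

Keep temperature and channel kinetics unchanged, and bring each cell back to −65 mV for every measurement. With two-second pulses, find the least conductance giving more than three spikes at rheobase, redetermining rheobase for each setting and solution. Divide by capacitance.

Report baseline minus exposure values. If the mediators alone produce a train, record zero and retain the cell, which means avoiding log ratios. Include mediator-free recordings to measure drift.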